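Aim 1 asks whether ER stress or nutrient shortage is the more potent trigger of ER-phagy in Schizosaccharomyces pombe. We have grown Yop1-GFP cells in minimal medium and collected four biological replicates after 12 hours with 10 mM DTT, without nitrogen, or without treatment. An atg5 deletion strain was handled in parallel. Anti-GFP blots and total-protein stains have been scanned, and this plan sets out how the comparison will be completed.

The customary analysis ranks treatments by free GFP / (free GFP + full-length reporter), which assumes that vacuoles digest cargo equally well in each. DTT can inhibit that digestion, so its effect may be understated enough to reverse the order. Neither our protein stains nor the *atg5* control would detect this. We will base the ranking on capture and delivery.

1. **Cultures.** We will repeat all three conditions, adding *fsc1Δ* and *fsc1Δ yep1Δ* strains, and take every measurement at 12 hours.

2. **Capture.** Autophagosomes build up in *fsc1Δ* cells because they fuse poorly with vacuoles, allowing cargo to be scored without being degraded. Cells will be fixed with 1% glutaraldehyde and 4% potassium permanganate and thin-sectioned for electron microscopy. Under one selection rule, we will examine more than 50 cells per condition and report double rings, meaning autophagosomes with a membrane ring inside, per cell. Total counts will not determine rank because they include bulk autophagy.

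3. **Specificity.** Both double rings and ordinary autophagosomes will be tallied in each mutant. Whether deleting *yep1* acts selectively is disputed, so disappearance of double rings will support specificity only if ordinary autophagosomes survive the deletion under the same treatment.

4. **Delivery.** Fusion-competent Yop1-GFP cells will be imaged with Cpy1-mCherry. After background correction, we will compute (vacuolar GFP / whole-cell GFP) and subtract the untreated result. This index is unvalidated and can shift with vacuolar pH.

5. **Processing.** The blots will establish whether each treatment causes Atg5-dependent cleavage and will be presented separately, with no correction factor, as none is established.

6. **Decision.** The treatment with greater capture and delivery will be judged stronger at this dose and time. Disagreement between those measures will be reported as such.

If DTT leads by microscopy but trails in cleavage, impaired degradation will be our provisional explanation. Support for such reversals is limited and their cause unproven, which is why we will compare the readouts in matched cultures. Double rings represent accumulated structures whose ER origin is inferred from appearance.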